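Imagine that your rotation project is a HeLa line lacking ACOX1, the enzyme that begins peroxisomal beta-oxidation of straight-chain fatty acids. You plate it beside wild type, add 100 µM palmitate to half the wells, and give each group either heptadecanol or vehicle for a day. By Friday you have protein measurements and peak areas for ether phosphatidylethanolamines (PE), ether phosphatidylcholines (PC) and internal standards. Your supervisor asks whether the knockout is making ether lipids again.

Answer from PE(O-39:7), and put PC(O-37:4) in its own secondary panel. Why? Palmitate can bring such a mutant's ether PE nearly back to normal without moving its ether PC. Look only at PC and you will announce a failure. Meanwhile, palmitate markedly depresses labeled ether PC in wild type. Add the classes together, and you shrink the mutant's fold recovery while part of the gap closes merely because your control fell.

So, once you know that both markers are abundant and accumulate with labeling time, divide each area by that of its class standard, PE(14:0/14:0) or PC(14:0/14:0). Multiply by the standard amount and divide by milligrams of protein. Then subtract the matching value without heptadecanol. That is net synthesis, in arbitrary units.

Now ask whether the knockout's own PE value rose, and where it stands against wild type both with and without palmitate. Check that other labeled ether PEs agree. We don't know for certain why the classes part ways, and the evidence is narrow, so recheck both whenever you change cells or fatty acid.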